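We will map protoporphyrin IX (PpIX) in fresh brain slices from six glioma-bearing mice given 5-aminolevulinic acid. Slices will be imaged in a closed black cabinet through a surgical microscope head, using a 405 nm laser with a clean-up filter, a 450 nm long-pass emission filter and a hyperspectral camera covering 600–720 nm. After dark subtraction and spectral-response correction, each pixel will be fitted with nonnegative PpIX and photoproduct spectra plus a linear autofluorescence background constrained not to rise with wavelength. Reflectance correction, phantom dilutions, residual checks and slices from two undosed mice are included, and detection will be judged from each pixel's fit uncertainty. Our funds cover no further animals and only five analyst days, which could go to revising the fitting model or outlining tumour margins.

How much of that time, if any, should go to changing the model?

The background term is the obvious candidate for revision, since a straight line that cannot rise will push any unmodelled red light into the porphyrin components. The question is whether this arrangement supplies such light. The closed cabinet excludes room lamps and monitors, the clean-up filter removes stray laser emission, and the long-pass filter blocks reflected excitation. Dark subtraction and response correction deal with detector offset and instrumental slope. I see no likely external source of a rising baseline.

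The tissue should also suit the constraint. Under 405 nm excitation, most brain autofluorescence peaks well below 600 nm, leaving a smooth, falling tail in the fitted window. That tail will have some curvature, but broad curvature is a poor imitation of the narrow PpIX peak near 635 nm and its companion near 705 nm. Tumour holds more blood than surrounding brain and scatters light differently, which could distort apparent concentration. However, haemoglobin absorbs much less across most of this window than at the excitation wavelength, so it should mainly alter amplitude, which the reflectance correction addresses.

Phantoms lack the endogenous porphyrins and pigments of real brain, so they could not validate the background alone. The undosed slices fill that gap. Two animals cannot define a precise false-positive rate, but they should expose a systematic tendency to invent PpIX, and detection rests on each pixel's own uncertainty rather than a threshold drawn from those two mice.

Neither control fully reproduces dosed tissue, where illumination generates photoproducts and the local environment can shift some PpIX emission towards 620 nm. The photoproducts are already modelled. A substantial shifted component should leave a recognisable shoulder in the residuals, which the applicants already plan to examine. Adding it in advance, or freeing the background, would introduce parameters that compete with PpIX and would probably increase uncertainty in the faint pixels that matter most at the tumour edge.

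I am fairly confident that the model is adequate for this mapping study, whereas the maps will be hard to interpret without tumour outlines. I recommend spending none of the time on changing the model and all five days on the margins.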